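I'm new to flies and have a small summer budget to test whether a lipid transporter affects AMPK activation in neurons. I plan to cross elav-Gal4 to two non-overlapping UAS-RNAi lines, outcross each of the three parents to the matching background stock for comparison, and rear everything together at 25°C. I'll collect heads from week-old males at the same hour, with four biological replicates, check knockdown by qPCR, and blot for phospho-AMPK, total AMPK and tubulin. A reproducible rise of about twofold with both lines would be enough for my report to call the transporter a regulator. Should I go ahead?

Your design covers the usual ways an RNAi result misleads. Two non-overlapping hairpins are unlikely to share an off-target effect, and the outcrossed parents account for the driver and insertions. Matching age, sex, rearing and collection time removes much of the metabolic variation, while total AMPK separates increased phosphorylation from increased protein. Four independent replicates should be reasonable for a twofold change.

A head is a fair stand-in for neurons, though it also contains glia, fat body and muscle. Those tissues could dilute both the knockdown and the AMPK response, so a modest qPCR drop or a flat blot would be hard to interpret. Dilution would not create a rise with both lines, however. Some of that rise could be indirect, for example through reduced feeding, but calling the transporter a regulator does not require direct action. It does require that losing the transporter caused the rise, so check whether any control receives the whole treatment except that loss. None does. The driver-only flies have no hairpin, and the undriven lines leave theirs essentially silent. Gene loss and active RNAi therefore always occur together, and neither qPCR nor a second line separates them.

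From the design alone, this is only a possibility. Experimental evidence, though limited, indicates that expressing a hairpin across fly neurons can by itself double or nearly triple phospho-AMPK in heads. Activation of the RNAi machinery is a suggested cause, and the size in your stocks may differ.

Before starting, order a GFP hairpin line from the same collection and cross it to elav-Gal4 alongside the rest. Blot all genotypes together, and see whether this control rises above the driver alone. Use it as the baseline for both knockdowns. A twofold rise over the parents is inconclusive, whereas a reproducible excess over the GFP hairpin would support a candidate regulator.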